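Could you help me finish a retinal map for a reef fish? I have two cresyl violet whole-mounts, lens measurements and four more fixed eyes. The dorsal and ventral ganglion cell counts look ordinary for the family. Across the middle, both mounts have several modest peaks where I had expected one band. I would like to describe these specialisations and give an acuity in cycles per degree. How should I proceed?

Writing this up now could turn one continuous streak into several false specialisations, with a peak two to three times too low. Thick vitreous can be hardest to remove along the central meridian, and cells beneath it stain weakly and get missed. Your ordinary peripheral counts cannot exclude this, and two similarly prepared mounts can share the fault.

1. Compare the gaps between your peaks with the periphery under the microscope. Well-stained, widely spaced cells indicate real low density. Faint areas are missing data, which finer sampling cannot restore.
2. If faint areas touch the likely streak or peak, dissect a spare eye. Keep the others, since several attempts may fail.
3. Clear the vitreous thoroughly without scraping the cell layer. Recheck the centre and meridian, and record remnants.
4. Mount the retina ganglion side up, dry it overnight in formalin vapour and stain it. Confirm even staining before counting.
5. Count about 200 sites, aiming for a coefficient of error below 0.1, and resample the peak at half the grid size.
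6. Include displaced amacrine cells if you cannot distinguish them, and say so. They lie mainly outside specialised regions in reef fish, so a uniform deduction tends to understate the peak.
7. Multiply the lens radius in millimetres by 2.55 to get f, and calculate a = arctan(1/f) in degrees. Acuity is √D/(2a), where D is peak density in cells/mm².
8. Compare the result with cone topography and related species, allowing for body size. Shallow reef fish typically reach 4–27 cycles/degree anatomically. Behavioural acuity above your estimate suggests undercounting.

Weak staining under vitreous has been seen directly, but its effect on maps is inferred from few retinas, and no removal technique is established as best. If your separate peaks return in clean, evenly stained mounts, report them as real.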